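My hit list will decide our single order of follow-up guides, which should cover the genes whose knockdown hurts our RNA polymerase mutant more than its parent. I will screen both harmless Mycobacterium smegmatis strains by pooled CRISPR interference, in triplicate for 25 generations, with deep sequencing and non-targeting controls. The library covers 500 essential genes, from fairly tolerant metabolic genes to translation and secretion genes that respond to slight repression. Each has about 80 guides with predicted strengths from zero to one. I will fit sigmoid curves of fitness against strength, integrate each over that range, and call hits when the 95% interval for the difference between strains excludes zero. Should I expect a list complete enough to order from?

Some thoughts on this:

Sampling noise should be manageable. Over 25 generations, a fitness difference of 5% per doubling changes relative abundance more than twofold, which deep sequencing of triplicates should resolve. A general growth defect in the mutant is also unlikely to hide many hits, since fitness can be expressed per generation against each strain's own non-targeting controls. Errors in predicted strength will blur the curves, but both strains receive the same guides, so those errors are largely shared.

The integration matters more. For two sigmoids with the same plateaus, the area between them is roughly the depth of the fitness drop multiplied by the shift in midpoint. Suppose the mutation halves the repression needed to impair growth. A tolerant gene whose midpoint moves from 0.6 to 0.3 gives an area of 0.3 times that depth. A sensitive gene moving from 0.06 to 0.03 gives one tenth as much, although its sensitivity has also doubled. Over nearly all the remaining range, both strains sit at the same fitness floor.

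The interval will not shrink in proportion. With 80 evenly spread guides, only about five fall below 0.06, so the transition is poorly located, while uncertainty in the plateau contributes across the whole integral. If even the weakest guides impair growth, the transition may lie outside the integrated range altogether. Translation and secretion genes that respond to slight repression could therefore be much more vulnerable in the mutant and still have intervals that include zero. Deeper sequencing would do little to recover them.

The list is likely to be useful for tolerant and intermediate genes, but there is a substantial risk that it omits real hits among the most sensitive ones, so it should not decide the order alone. Before ordering, compare the strains guide by guide for those genes, using weak guides that only partly impair the parent, and add genes showing consistently greater depletion in the mutant. Where too few such guides exist, treat the gene as unresolved and include weak follow-up guides for it.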